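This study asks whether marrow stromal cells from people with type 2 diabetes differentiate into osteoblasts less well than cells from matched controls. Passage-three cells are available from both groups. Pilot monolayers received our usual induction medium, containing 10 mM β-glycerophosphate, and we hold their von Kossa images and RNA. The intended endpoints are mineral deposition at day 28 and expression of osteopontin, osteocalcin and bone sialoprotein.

A quick reading of the pilot would attribute any difference in staining or osteopontin to bone-forming ability, when the groups may simply have experienced different phosphate concentrations. Liberation from β-glycerophosphate depends on each donor's alkaline phosphatase, the age of the culture and the time since feeding. Free phosphate then moves the very markers we intend to compare.

**Exposure.** We will replace β-glycerophosphate with 3 mM sodium phosphate. Dibasic and monobasic solutions, each 0.3 M, will be blended roughly four to one to pH 7.4, sterile-filtered and diluted a hundredfold into low-glucose DMEM with 10% serum. Total phosphate will be near 4 mM. The medium will also contain 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES.

**Culture.** Confluent cells on gelatin-coated plastic will be fed twice weekly for 28 days with medium prepared each week.

**Mineral endpoint.** Layers will be rinsed and fixed using Tris-buffered saline, never PBS, then scraped into 1 M hydrochloric acid. After 48 hours at 37 °C and centrifugation, we will quantify calcium by o-cresolphthalein complexone and phosphate by malachite green. Each donor's amounts will appear beside their molar ratio. A calcium-to-phosphate ratio well under 1.63 will be flagged as probable nonspecific precipitation, however dark the stain or convincing the infrared spectrum. Because the extract includes protein-bound ions, any claim about crystal phase will require X-ray diffraction.

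**Expression endpoint.** Every donor will also contribute induced wells with no phosphate supplement. Added phosphate tends to raise osteopontin and osteocalcin and lower bone sialoprotein, so groups will be compared under both conditions. High expression will not count as proof of good mineral.

**Verification.** Support for this approach is narrow, and findings elsewhere are mixed. Before comparing groups, we will confirm with our own serum batch that spent-medium phosphate is stable over time and similar between them.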